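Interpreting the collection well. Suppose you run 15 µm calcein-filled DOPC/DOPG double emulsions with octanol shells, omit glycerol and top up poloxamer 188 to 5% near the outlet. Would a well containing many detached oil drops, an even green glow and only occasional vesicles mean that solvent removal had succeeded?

That combination means rupture. Octanol detaches even when membranes break and spill their dye.

Because labs differ in whether 5% works, run it beside 0.1% w/v with the same addition method. Score green vesicles as either oil-free or capped. If both runs burst, inspect osmotic balance and handling. If only 5% does, change to the full salt-free 0.1% recipe and drop the outlet top-up. Should oil then cling, slow the confined flow to around 1 mm/s or increase lipid or DOPG, then try spinning for one minute at 2,000 × g.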